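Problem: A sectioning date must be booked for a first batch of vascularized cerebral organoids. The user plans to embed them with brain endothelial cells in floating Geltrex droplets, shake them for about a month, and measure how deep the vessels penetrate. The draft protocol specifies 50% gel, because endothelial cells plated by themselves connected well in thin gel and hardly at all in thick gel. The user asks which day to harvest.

Likely trouble: The droplets may not last until any harvest date. Breakage during collection and shaking is already common at 60%, and the draft is softer still.

Cause: The plate test treated the gel as the vessels' permanent home. Around an organoid, it only holds the cells until it degrades and the growing tissue meets them. They then connect on the tissue surface and grow inward, so gel that looks useless on a plate can serve well.

Remedy: Change the protocol to 80%. On day 8, combine 20 µL of Geltrex with 5 µL of cold suspension containing 50,000 cells for each organoid. Set for 30 minutes at 37°C, allow three static days, then shake at about 85 rpm. Book the harvest for day 40. Avoid going up to 95%, where vessels become sparse and discontinuous.

Check: These thresholds rest on one laboratory's experience. Try neighboring concentrations with your lot on shaken organoids, count intact droplets, and stain sections for CD31. Dilute only if organoid networks are inadequate and the softer droplets survive.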